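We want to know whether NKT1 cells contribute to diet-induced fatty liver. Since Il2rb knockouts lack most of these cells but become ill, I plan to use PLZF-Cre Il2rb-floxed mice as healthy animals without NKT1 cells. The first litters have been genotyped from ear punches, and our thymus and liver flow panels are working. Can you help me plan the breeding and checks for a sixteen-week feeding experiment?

Hold off on expanding the colony, because these mice will probably have about as many thymic NKT1 cells as their littermates. PLZF-Cre removes Il2rb gradually, misses some cells, and leaves CD122 on cells that have already recombined. An unchanged liver outcome could then persuade you that NKT1 cells are irrelevant when you had never removed them. Use your first litters as follows.

1. Determine the proportion of recombined cells at thymic stages 0, 1, 2 and 3, and in liver iNKT cells. Use a reporter within the floxed allele if there is one, or genotype sorted cells. Ear DNA cannot answer this.
2. Find out when the protein goes, which matters most. For each population, divide background-subtracted CD122 fluorescence in recombined cells by that in matching control cells. Depletion like that of the full knockout is a sound prediction only if most cells lose CD122 ahead of the step that needs it.
3. Compare recombined and intact cells within each animal. If the recombined share shrinks as cells mature, escapees are probably replacing them. If it grows, deletion is probably continuing and tolerated.
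4. Stain Bcl-2 and measure STAT5 phosphorylation after IL-15 stimulation. Bcl-2 can drop substantially while the cells survive, so count cells directly as well.
5. Include germline knockouts at four to six weeks, to limit the effects of autoimmunity, and confirm normal conventional thymocyte development. Expect fewer cells in all three subsets, despite higher NKT2 and NKT17 percentages.

Start feeding only if absolute counts confirm depletion in the liver. Otherwise, change models. CD4-Cre acts sooner but needs the same checks and also affects regulatory T cells, which could alter liver inflammation. Traj18-deficient mice would test iNKT cells as a whole. My expectation rests on one driver and one floxed allele, so let your pilot settle the choice.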